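Standard high-glucose medium contains 4.5 grams of sugar per litre. Cells raised in it can show almost no cross-linking of the protein p53 after peroxide treatment, probably because they are well fuelled to undo it. Moving them to buffer just for the exposure does not help.

In the retina, a faint flash delivered in darkness can evoke a larger response if the tissue has recently seen light, which probably weakens a suppressive circuit. Neither buffer nor darkness resets the preparation, because its state outlives the conditions that set it.

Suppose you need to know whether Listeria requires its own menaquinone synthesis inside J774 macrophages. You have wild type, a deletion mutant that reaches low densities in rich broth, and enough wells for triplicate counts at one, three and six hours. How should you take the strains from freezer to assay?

You too will be changing the surroundings only at the moment of testing, when earlier conditions still have their hold. Overnight broth is your equivalent of the sugar or the light. The mechanism differs, as the bacteria probably retain the cofactor itself, but the outcome would be a mutant that seems to need no synthesis.

Even a mutant that does badly in broth can multiply normally in macrophages for hours. Before attributing that to dispensability or to the host, do the following.

1. Grow both strains overnight in defined medium with limiting menaquinone. Try 25 ng/ml, aiming for restricted yield and intact viability.
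2. Prepare matching cultures with ample menaquinone.
3. Run each with and without menaquinone in the assay, titrating that dose independently.
4. Score entry separately from subsequent doublings.
5. Look for a defect confined to the depleted mutant and corrected by add-back.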